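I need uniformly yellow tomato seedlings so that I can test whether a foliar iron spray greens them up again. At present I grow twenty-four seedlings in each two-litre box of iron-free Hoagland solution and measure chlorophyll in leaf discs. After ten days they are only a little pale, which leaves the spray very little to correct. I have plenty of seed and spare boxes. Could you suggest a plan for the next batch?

The usual move is to add seedlings and stop changing the solution so that the roots strip out the last iron. Unfortunately, they also draw down manganese and zinc. In Arabidopsis, those two metals enter by the uptake system that iron starvation switches on, and they appear to cause part of the yellowing. Crowded plants accumulate less and stay greener. Tomato acquires iron in a similar way, but you will need to confirm that it shares this response.

1. **Thin the boxes first.** A seedling's ration of either metal equals concentration × volume ÷ seedling count, and yours each draw on only about 83 ml. Set up replicate boxes of five, ten and twenty-four. Five gives 400 ml each, which is the best starting guess from Arabidopsis, though tomato may need something different.
2. **Keep the rest of the recipe whole.** Manganese and zinc should stay at normal Hoagland levels, so avoid half-strength solution. Supply the usual sulphate too, since sulphur starvation can soften chlorosis, depending on the species.
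3. **Refresh every box on the same days.** How renewal affects the outcome is untested, so hold it constant.
4. **Pair each density with iron-fed boxes.** This separates deficiency from any general effect of spacing.
5. **Measure the growth made since iron was withdrawn.** Soak discs of young leaves in pure acetone in the dark and take absorbances at 661.6 and 644.8 nm. Then 7.05 × A661.6 + 18.09 × A644.8 gives chlorophyll in µg/ml. Scale this by extract volume over disc area.
6. **Investigate any persistent greenness.** Have leaves analysed for iron, zinc and manganese before replacing your reagents, because the greener ones may have no extra iron.

Run the spray test at whichever density gives clear, even yellowing. Keep it identical for sprayed and unsprayed plants, and use your spare boxes when you need more replicates.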